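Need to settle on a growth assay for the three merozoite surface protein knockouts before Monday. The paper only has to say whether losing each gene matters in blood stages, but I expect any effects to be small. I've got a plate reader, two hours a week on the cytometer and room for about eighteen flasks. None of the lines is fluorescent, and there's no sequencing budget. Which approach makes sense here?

Use a six-cycle cumulative growth assay, read by flow cytometry on fixed samples. A 5% cost per cycle compounds to about 26%.

1. Synchronize the parent and three knockouts, then run each in three donors' blood with AlbuMAX, making twelve flasks. Add four with one donor's blood in 10% human serum, adapted for two cycles first. AlbuMAX can mask the cost of losing an invasion ligand, and possibly your proteins too. Replicate any difference.
2. Start at 0.3% rings and 2% hematocrit. Sample every 48 hours, diluting all flasks in each medium by the same recorded factor, guided by parent smears.
3. Fix in 4% paraformaldehyde with 0.0075% glutaraldehyde, wash and refrigerate.
4. Stain weekly batches with SYBR Green and count 100,000 cells each, including uninfected controls.
5. Compare slopes of log dilution-corrected parasitemia within each medium, with confidence intervals to show what cost you can exclude.

Plate-reader SYBR Green is a noisier fallback. If you can borrow qPCR, competition against the parent would better resolve costs below about 5%.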